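A flat line that turns upward at the highest doses stays with me from today's reading. It describes an immunologist's negative control, the protein MR1 carrying a normally nonactivating molecule. Given to dendritic cells in quantity, it can stimulate T cells, and nobody knows why. Silence at one concentration evidently promises little about another.

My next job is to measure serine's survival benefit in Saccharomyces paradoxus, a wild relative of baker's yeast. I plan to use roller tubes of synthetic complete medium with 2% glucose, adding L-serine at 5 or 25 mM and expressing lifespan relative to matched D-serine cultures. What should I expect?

My reference rises in dose with my treatment, so it may acquire an effect that I then divide away. D-serine at 25 mM could sit on its own version of that upturn. L-serine's benefit would look too small there, and I might wrongly decide that it had levelled off.

The immunology can't give me a threshold. In laboratory baker's yeast, though, D-serine extends lifespan at 10–30 mM without replacing the nutrient, and is ineffective at 5 mM. I tentatively expect L above D at both doses, with D above untreated only at 25 mM. To find out, I'll add untreated tubes, a 10 mM pair and osmolarity-matched controls, and compare each isomer with untreated at every dose.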